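When you count mitochondrial heteroplasmy from whole-genome reads, mapping every sample to the species' standard reference can create a false difference between lineages. In domestic donkeys, which have two deep mitochondrial clades, the same reads give far more mixed sites against the other clade's reference than against their own. This happens in both directions, despite high depth, strict mapping quality and a 15% minor-allele threshold. It is therefore unsafe to read the surviving calls as real heteroplasmy or signs of a poor sample.

Remap each sample to a reference from its own lineage. In donkeys, this greatly reduces mixed calls, largely removes the apparent clade difference in heteroplasmy and leaves fewer missing positions.

First map to the standard reference, remove duplicates and quality-failed reads, and keep properly paired primary alignments with mapping quality above 30. Build consensuses with minimum base quality 20 and depth 5, and assign lineages from a coding-region tree. For each lineage the standard reference does not represent, a quality-checked sequence near its root is a workable choice. Remap with identical settings, then count sites with a minor-base frequency of at least 0.15.

Individual samples can still score high afterward. For consensus quality control, one workable rule is to exclude samples above the boxplot upper whisker for mixed or missing sites, with separate limits where lineages differ.

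True heteroplasmy cannot depend on the reference, but aligners favor reads that resemble it. One possible explanation for the excess is that divergence lets reads from nuclear copies of mitochondrial DNA (NUMTs) appear as minor alleles. Alignment or calling errors at divergent sites are another, and a matched reference should help in either case. A lower count does not prove a sample is clean, since remapping could also push contaminant reads below the threshold.

The effect is established for the donkey coding region, using BWA-MEM and ANGSD with references NC_001788 (Clade B) and MK982180 (Clade A). Other species, shallower lineages, the control region, other pipelines, references that include the nuclear genome, and long-read or mitochondria-enriched data are untested, so treat reference bias as an open risk there. In those settings, map a few samples per lineage to both references and see whether each gives fewer mixed sites on its own. If counts barely change, keep the standard reference and examine high counts for NUMTs, contamination or real heteroplasmy.

By default, assign samples to their deep lineages and remap to matched references before counting, filtering or comparing heteroplasmy.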